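A hasty reader, seeing a bacterial sensor kinase mutant control its reporter normally, would call the altered residue dispensable. Yet a badly weakened kinase can still drive the whole response. The damage appears when the purified protein's rate of self-phosphorylation is measured.

Similarly, a Borrelia mutant that colonises ordinary mice poorly can equal its parent in immunodeficient mice, probably because bacterial numbers approach a ceiling. A lower dose uncovers a large defect. In both cases, an outcome stays high while the ability behind it falls, so differences show only within a certain range.

**Exercise**

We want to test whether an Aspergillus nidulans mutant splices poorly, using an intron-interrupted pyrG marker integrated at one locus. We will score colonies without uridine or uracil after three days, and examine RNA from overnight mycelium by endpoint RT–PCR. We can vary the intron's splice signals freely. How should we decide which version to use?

**Solution**

Two assays are being asked about one activity, and the biological outcome may need much less of it than the physical measurement does. Colonies stand in for the kinase's reporter, and an efficient intron for the generous bacterial dose: with it, both strains may grow. Weakening the intron should separate them.

The gel, however, adds a lower limit. An intron weak enough to stop the mutant could leave even wild type with no visible spliced band, and the plate result would seem unconfirmed. This happens in fission yeast, and is a suspicion to check in Aspergillus.

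Choose a reporter for each assay independently. Make about four versions, from efficient to poor, and run all of them in both strains on plates and gels. For growth, take a weak version that supports only wild type. For RT–PCR, take an intermediate one whose product is well above background in wild type and clearly lower in the mutant, whether or not both grow. Run the efficient version beside it to verify detection.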